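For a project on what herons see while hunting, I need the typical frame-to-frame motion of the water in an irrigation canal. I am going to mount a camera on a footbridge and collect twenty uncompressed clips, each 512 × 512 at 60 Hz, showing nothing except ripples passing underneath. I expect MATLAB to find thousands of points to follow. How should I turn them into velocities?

Finding thousands of points does not mean you will get thousands of good tracks. When the picture is all ripples, the forward-backward error cutoff that suits solid things, 0.25 pixels, removes most of them. The Kanade-Lucas-Tomasi algorithm in PointTracker also reports large jumps that never happened if you leave it at a 31 × 31 window and three pyramid levels.

1. Change BlockSize to [129 129] and NumPyramidLevels to 1. Making both changes gives you fewer false jumps and a longer wait.

2. Use a MaxBidirectionalError of 8. You will retain more tracks, although they become no more accurate. That value does the job, but an intermediate one might serve equally well.

3. Detect minimum-eigenvalue corners on many frames, and trace each for 32 frames onward and 32 in reverse.

4. Difference the positions using v(t) = x(t+1) − x(t).

The result is motion in the image, which need not equal the canal's current. Run all twenty clips this way, and include your track selection criteria with the results.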